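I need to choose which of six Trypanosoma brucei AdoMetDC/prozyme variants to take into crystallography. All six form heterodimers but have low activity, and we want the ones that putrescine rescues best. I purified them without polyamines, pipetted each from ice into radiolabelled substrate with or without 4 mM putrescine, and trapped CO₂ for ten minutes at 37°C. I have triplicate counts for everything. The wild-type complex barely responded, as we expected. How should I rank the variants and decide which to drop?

Your proteins first met putrescine at the moment the ten-minute reaction began. T. brucei AdoMetDC reportedly reaches its full response after about two hours at 37°C, even with millimolar activator. Your counts may therefore reflect how quickly each variant responds as well as how far, and you could discard one that is rescued strongly but slowly. The wild-type complex offers no reassurance, because it gains only about 1.2-fold even when given time.

Remeasure before you rank.

1. Dilute each complex into 50 mM HEPES at pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40. Try 50 nM for wild type and up to 15 µM for weak variants. Leave out substrate.
2. Split each dilution, giving one half 4 mM putrescine and the other half buffer.
3. Cap both halves and keep them at 37°C for two hours. This is the essential change, and it reportedly does not alter basal activity.
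4. Add a little prewarmed labelled substrate without changing the putrescine concentration. Seal at once with the trap fitted, and stop with acid within the linear range.
5. Subtract blanks, normalize to enzyme concentration, and divide each stimulated rate by its matched basal rate. If you vary substrate, use the ratio of kcat/Km values.

Two hours may not suit every variant. Before dropping one, assay both halves briefly after 0, 30, 60, 120 and 180 minutes of warming. A stimulated rate that is still climbing calls for more time. A falling basal rate calls for a shorter incubation, because instability could otherwise pass for rescue.

Then rank by plateau stimulation, listing each variant's absolute stimulated activity beside it. Some impaired heterodimers can gain roughly 20- to 40-fold. Do not try to rescale your existing counts, since the shortfall is unknown and may differ between variants.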